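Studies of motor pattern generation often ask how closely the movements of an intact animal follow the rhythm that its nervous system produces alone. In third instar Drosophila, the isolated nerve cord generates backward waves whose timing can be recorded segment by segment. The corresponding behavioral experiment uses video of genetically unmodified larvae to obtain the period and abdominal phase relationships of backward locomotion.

Induce the behavior by encircling the thorax with a single knotted filament of dental floss, which remains on the animal. Phase analysis requires repeated cycles, but unprovoked reversals are rare and short, a touch is transient, and adhesives can fail on damp cuticle. The tie provides a lasting stimulus and yields backward sequences of 3–10 waves. It should press into the body without cutting it or halting peristalsis, and the right tension must be found by practice.

Film the ventral surface and measure A1–A7 during straight sequences of at least three waves. If f is the dominant frequency in A7, the period is 1/f, typically about two seconds. For each segment significantly coherent with A7, the delay is its unwrapped phase in degrees divided by 360f. Neighbors differ by roughly a tenth of a cycle.

These phases are not detectably different from those of the isolated nervous system, although support is modest and the agreement is worth checking in one's own preparations. Tied larvae cannot establish normal thoracic movement, natural reversal frequency, or spontaneous speed.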